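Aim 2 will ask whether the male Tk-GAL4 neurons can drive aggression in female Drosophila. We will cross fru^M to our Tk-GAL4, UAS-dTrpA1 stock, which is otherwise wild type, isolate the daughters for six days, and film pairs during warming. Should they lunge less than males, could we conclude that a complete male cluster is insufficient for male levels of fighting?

This aim infers an animal's anatomy from one of its two alleles at a locus. Where the other allele affects how far a transformation goes, that inference can fail, and every later measurement inherits the error.

The proposed daughters are fru^M/+, in which these neurons are incompletely specified. Weak lunging could therefore reflect missing cells, and you would be drawing a conclusion about a complete cluster from flies that lack one. Females with the full set do also lunge far less than males on activation, so your conclusion may be right, but this cross could not establish it.

Please use fru^M/fru^4-40 females. They have just one FruM-producing copy, as yours do, yet for unresolved reasons they match males in cell number and gross morphology. Build the deficiency into the activation stock, and test +/+, +/fru^4-40 and fru^M/fru^4-40 males, plus females lacking fru^M, to reveal effects of the alleles themselves. Avoid restricting expression with fru^FLP, which is a hypomorph. Before interpreting any films, confirm in labeled flies that the test females have about five to six cells per hemibrain.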